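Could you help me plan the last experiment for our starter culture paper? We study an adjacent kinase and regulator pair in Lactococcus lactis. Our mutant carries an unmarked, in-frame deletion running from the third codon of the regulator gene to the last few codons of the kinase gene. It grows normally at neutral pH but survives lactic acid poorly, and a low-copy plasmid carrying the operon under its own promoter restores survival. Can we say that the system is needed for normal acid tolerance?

Yes, the usual reading of deletion and rescue applies. Such a claim is risky when it rests on separate kinase and regulator mutants, because each retains a protein that could do harm without its partner. Complementation cannot expose that harm, and a strain lacking both proteins may prove normal. Your deletion runs through both genes, so there is no partner left to misbehave. Finish with an ordinary confirmation.

1. Sequence the deletion junction, and check that the neighbouring genes are expressed normally.
2. Grow independent cultures of the wild type with empty vector, the mutant with empty vector, and the mutant with the operon. Confirm that the restored genes are expressed at close to native levels.
3. Challenge all three together at the same growth phase. Calculate survival as the viable count after acid divided by the count before it.
4. Report the defect and the rescue with confidence intervals.

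If the pattern holds, write that the system is needed for normal acid tolerance under these conditions. That claim calls for no further mutants.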